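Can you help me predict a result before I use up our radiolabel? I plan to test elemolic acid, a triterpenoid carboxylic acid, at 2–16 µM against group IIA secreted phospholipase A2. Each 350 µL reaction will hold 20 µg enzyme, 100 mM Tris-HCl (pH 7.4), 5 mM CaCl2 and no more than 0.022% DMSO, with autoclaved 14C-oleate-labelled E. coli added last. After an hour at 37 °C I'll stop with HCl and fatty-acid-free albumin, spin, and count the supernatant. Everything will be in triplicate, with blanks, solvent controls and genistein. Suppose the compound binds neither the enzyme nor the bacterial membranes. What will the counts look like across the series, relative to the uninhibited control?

If elemolic acid binds neither the enzyme nor its substrate, you would expect a flat series, with every concentration releasing about as much labelled oleate as the uninhibited control.

The remaining way it might lower the counts is by tying up calcium, because the enzyme needs that cofactor and the compound carries a carboxylate. The amounts rule this out. Your highest concentration is 16 µM against 5,000 µM calcium, which is 5.6 nmol of compound against 1,750 nmol of calcium in each tube. Even if every molecule held one calcium ion, you would lose only about 0.3%, leaving roughly 4.98 mM. A lone carboxylate binds calcium weakly in water, so the real loss would be smaller still. To inhibit noticeably, the compound would have to remove a large share of the calcium, and there is far too little of it to do that.

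The flat prediction therefore holds. After blank subtraction, supernatant counts at 2–16 µM should all be about 100% of the solvent control, differing only by pipetting and counting scatter, with no trend with dose and no IC50 to fit. The solvent control should itself match the reaction without DMSO, since 0.022% is negligible. Your blanks should stay low, and genistein, at an inhibitory concentration, should reduce the counts, confirming that the assay could have detected inhibition had there been any.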